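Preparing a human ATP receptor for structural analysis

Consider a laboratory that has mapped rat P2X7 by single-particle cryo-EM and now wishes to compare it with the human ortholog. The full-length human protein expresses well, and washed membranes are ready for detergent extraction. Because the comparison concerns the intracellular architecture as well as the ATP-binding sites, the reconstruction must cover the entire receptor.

Borrowing the rodent mixture of 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS) is customary, but it supplies too little sterol for human P2X7. Cytoplasmic density weakens or vanishes while the extracellular and transmembrane domains appear normal. Solubilize instead in 40 mM DDM with about 17 mM CHS, leaving later buffers unchanged. A 50 mL extraction takes 1.02 g DDM and 517 mg CHS Tris salt. Since this concentration rests on qualitative observations, use early 3D classification to check what fraction of particles show the whole receptor.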